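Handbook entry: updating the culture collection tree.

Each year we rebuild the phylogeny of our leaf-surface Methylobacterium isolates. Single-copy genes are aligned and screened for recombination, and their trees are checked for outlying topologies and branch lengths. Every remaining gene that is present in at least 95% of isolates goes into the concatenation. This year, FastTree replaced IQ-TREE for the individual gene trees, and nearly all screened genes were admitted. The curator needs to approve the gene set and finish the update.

A hurried reviewer might blame FastTree for the high admission rate and order a needless rerun. That concern belongs to pipelines that select genes by mean support, where FastTree's higher values can nearly cancel a cutoff set for IQ-TREE. Our admission rule counts the isolates carrying each gene.

1. Accept the gene set without recalibration. Support values play no part in the rule, and the high rate simply means that most screened genes are widely shared.

2. Concatenate the admitted genes as usual, filling absent sequences with gaps. This keeps every isolate's row aligned across genes.

3. Infer the collection tree in IQ-TREE with model selection and several independent searches. A single search can settle on a poorer local optimum.

4. Log the programs, models, presence threshold and fraction admitted, so that next year's curator can see how genes were chosen.

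5. Revisit this entry if a mean-support filter is ever added. At that point, score genes with IQ-TREE in fast mode or calibrate FastTree against it, because their cutoffs are not interchangeable.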